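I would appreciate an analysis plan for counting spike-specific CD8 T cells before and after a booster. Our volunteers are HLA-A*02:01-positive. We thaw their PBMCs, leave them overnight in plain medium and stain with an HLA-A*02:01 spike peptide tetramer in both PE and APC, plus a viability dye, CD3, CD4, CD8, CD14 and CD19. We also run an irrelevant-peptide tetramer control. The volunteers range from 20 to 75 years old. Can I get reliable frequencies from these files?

You can, using standard tetramer gating. Counts of vaccine-specific cells become inflated when PBMCs are cultured with peptides for about a day and responders are identified by IFN-γ or activation markers. Cytokine from the specific cells then activates MAIT, γδ and NK cells, which have to be excluded. Your cells spent the night in plain medium, and you identify them by receptor binding. There was no peptide culture to start that process, so you need no extra lineage markers or repeat staining.

1. Check compensation with single-stained controls, and remove any periods of unstable acquisition.
2. Select lymphocytes by scatter, followed by singlets and live cells. Drop CD14+ and CD19+ events, since monocytes and B cells can bind tetramers nonspecifically.
3. Gate CD3+ cells and then CD8+CD4− cells. This whole population is your denominator.
4. Plot PE against APC and select the double-positive cluster. Events carrying only one colour are likely to be background.
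5. Use the irrelevant tetramer to confirm that this region is nearly empty, and keep the boundaries consistent across each volunteer's visits. Inspect any extremely bright streaks for reagent aggregates.
6. Calculate frequency as 100 × double-positive events / CD8 T cell events, and report the control value alongside it.
7. Record the event counts. Relative counting error is roughly one divided by the square root of the positive count, so 25 events carry about 20% error and 100 carry about 10%. Flag samples that cannot be distinguished from the control.
8. Compare visits within each person, using a paired analysis such as the Wilcoxon signed-rank test. Avoid quoting fold changes from baselines below your detection limit.

Describe the result as the frequency of CD8 T cells binding this particular epitope. It does not cover the whole spike response or establish what the cells can secrete.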